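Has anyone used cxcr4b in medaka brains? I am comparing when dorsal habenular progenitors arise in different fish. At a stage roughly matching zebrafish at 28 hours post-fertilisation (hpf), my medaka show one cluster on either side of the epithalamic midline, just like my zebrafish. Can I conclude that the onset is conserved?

**Best answer:** No, because your zebrafish reference is mostly showing pineal projection neurons. Those clusters can appear even when habenular progenitors never form, and true habenular signal at that age is missing or restricted to a few cells on the left.

Restain zebrafish around 36 hpf (at 28.5°C), trace the pineal with a nuclear stain, and assess the tissue flanking it. Then confirm habenular neurons with brn3a at 48 hpf. These approximate timings rest on few embryos and may not transfer to medaka, so run a medaka stage series with both markers, again separating the structures anatomically.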